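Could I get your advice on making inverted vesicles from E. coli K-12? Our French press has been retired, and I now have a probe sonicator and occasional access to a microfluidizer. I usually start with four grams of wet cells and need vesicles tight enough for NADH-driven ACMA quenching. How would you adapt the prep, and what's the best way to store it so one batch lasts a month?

I'd use the microfluidizer and freeze one large batch, since it is the closest substitute for a French press. Keep everything cold.

1. Resuspend the 4 g in 25 to 30 mL of 50 mM MOPS-KOH at pH 7.5, 10 mM magnesium chloride and 10% glycerol, with DNase I and 0.5 mM PMSF.
2. Make one or two passes at 10,000 to 15,000 psi through a chilled chamber.
3. Clear twice at 10,000 g for 10 minutes, then pellet the membranes at 150,000 g for an hour.
4. Wash once and gently homogenise in the same buffer at 10 to 20 mg protein per mL.
5. Snap-freeze single-use 50 µL aliquots in liquid nitrogen. They should comfortably last a month at −80 °C.

Sonication also works if booking is difficult, though the vesicles tend to be smaller and more variable. Start at 30 to 40% amplitude, 10 seconds on and 30 off, for two to three minutes of total on-time in ice water, avoiding foam.

Test fresh and thawed samples at 0.1 mg/mL in buffer containing 100 mM KCl, with 1 µM ACMA and 0.5 mM NADH. The quench should reverse with 5 µM CCCP. If it is weak but improves after DCCD treatment, you have probably stripped off some F1, so disrupt more gently and skip the wash.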